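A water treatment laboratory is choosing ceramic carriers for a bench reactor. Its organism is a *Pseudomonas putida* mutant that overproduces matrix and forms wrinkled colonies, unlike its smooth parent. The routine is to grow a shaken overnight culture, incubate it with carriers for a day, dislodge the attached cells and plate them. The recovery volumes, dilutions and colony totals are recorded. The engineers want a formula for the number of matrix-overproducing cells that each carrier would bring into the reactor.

Begin with what makes a colony. If a carrier releases N colony-forming units (CFU) into volume V, plating volume v after a D-fold dilution yields about C = Nv / (DV) colonies. Hence N = CDV / v.

This counts every type present. Suppose a smooth variant arises and grows faster by saving on matrix. With a growth rate advantage s, its ratio to wrinkled cells multiplies by exp(st) over time t, starting in the overnight culture. Attachment then multiplies that ratio by the relative retention of smooth cells, which need not be near zero because the types can stick together.

The plate therefore holds S smooth and W wrinkled colonies, giving these relations:

- The smooth fraction is f = S / (S + W).
- Wrinkled CFU equal WDV / v, or N(1 − f).
- Using the total overstates them by a factor of 1 / (1 − f).

For *P. fluorescens wspF* mutants, roughly a third smooth is a tentative planning figure, implying a 1.5-fold error. It may not transfer to *P. putida*. Totals cannot reveal f, so it must be measured before and after attachment.

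1. Grow three or more cultures directly from separate wrinkled colonies, without further passages.
2. Disperse them so that sampling includes aggregated cells. Begin with 10 seconds of sonication at 30% amplitude, and tune it by microscopy and viability.
3. Plate each inoculum to obtain the initial f.
4. Dilute 1:100 into tubes holding two carriers, and shake at 28°C for 24 hours.
5. Vortex one carrier, plate dilutions, and score S and W against parental colonies of matching age. Residual wrinkled clumps lower W and so inflate f.
6. For combined biomass, stain the other carrier and a sterile blank with 0.1% crystal violet for 15 minutes. Wash three times, elute with 95% ethanol, and measure at 590 nm.

Report N, wrinkled CFU and both fractions per replicate. The two fractions show at which stage smooth cells gained ground. Restreaking tests heritability, and sequencing shows whether the founding mutation remains. Because the types may interact, N(1 − f) does not predict loading by a pure culture.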